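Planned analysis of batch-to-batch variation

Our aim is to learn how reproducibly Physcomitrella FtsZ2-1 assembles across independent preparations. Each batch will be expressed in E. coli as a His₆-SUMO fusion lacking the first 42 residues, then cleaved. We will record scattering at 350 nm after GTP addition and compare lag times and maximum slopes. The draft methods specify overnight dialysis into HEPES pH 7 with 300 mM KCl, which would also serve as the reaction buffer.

The draft buffer will be replaced. This protein, purified from E. coli, aggregates under neutral, acidic or saltier conditions, so batch differences would be confounded with precipitation.

All batches will be purified in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, with 0.5 mM GDP during cleavage. KOH will be used to avoid inhibition by sodium. Reactions at 25 °C will contain 7.5 µM protein, 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂, 5% glycerol and 3 mM GTP. We will report the mean and spread of lags and slopes.

A collaborator asks, "Is every batch guaranteed to assemble that way?"

No. These conditions give filaments with this construct, but an individual preparation can still be poor, and scattering alone cannot distinguish filaments from clumps. Each batch will therefore get negative-stain electron microscopy with and without GTP. We will adopt pH 10, list any failed batches separately, and extract kinetics from those whose filaments depend on GTP.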